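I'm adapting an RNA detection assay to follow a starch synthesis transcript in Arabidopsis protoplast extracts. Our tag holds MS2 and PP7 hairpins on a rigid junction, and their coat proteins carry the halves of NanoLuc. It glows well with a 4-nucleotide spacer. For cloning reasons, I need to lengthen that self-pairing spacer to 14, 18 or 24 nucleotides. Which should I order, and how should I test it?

Most people would try 14, keeping the halves close and trusting the protein linkers to cover the difference. That is probably your darkest option. Added helix rotates one hairpin, and a half turn can abolish signal despite flexible linkers.

Your added nucleotides supply both strands, so halve them, then allow 33 degrees and 0.28 nm per pair.

| Spacer | Added pairs | Rotation | Extension |
|---|---|---|---|
| 14 | 5 | 165° | 1.4 nm |
| 18 | 7 | 231° | 2.0 nm |
| 24 | 10 | 330° | 2.8 nm |

Favor 24. It nearly restores the working orientation, though the extra distance should cost some light. Skipping the halving would wrongly put 14 near a full turn.

Fold each complete tag to confirm the pair counts. This rule comes from one scaffold family and junctions shift the angles, so also test a series from 4 to 28 nucleotides. Use low-affinity SmBiT, titrate the RNA, and compare fold change over extract containing reporter alone at matched RNA amounts. A dip followed by a rebound would support the prediction.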